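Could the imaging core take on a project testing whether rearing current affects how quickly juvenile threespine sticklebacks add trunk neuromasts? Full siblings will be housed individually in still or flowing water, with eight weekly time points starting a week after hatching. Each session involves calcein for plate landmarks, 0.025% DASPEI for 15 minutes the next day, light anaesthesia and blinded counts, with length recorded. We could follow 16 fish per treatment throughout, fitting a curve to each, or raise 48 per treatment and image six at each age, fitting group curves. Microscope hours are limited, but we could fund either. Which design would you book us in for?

Following 32 fish for eight weeks takes 256 imaging sessions, whereas imaging 96 fish once takes 96. Repeated measurement would buy individual trajectories and remove stable differences between fish from the slope estimate, which is a real advantage if the measurement leaves development alone.

Does it? DASPEI labels neuromasts because it is a cation that accumulates in the mitochondria of active hair cells. That loading, especially under excitation light, could impair the cells, and 0.025% is a substantial dose. It is adequate for a count taken straight away, but that says little about harmlessness after weekly exposures. Those same hair cells are how the fish senses the current being tested.

Calcein binds calcium as well as marking bone. Depending on the bath, it could lower free calcium enough to disturb hair-cell tip links, and repeated labelling might affect the growing plates with which trunk neuromasts are associated. Anaesthesia and netting add interruptions to feeding and to the flow treatment, although light, brief anaesthesia worries me less than the dyes.

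Would identical handling in both groups cancel these effects? Only if they were independent of current. If flow promotes neuromast addition through hair-cell activity, repeatedly dulling that activity would suppress the response in the flowing group and shrink the difference. Regeneration after damage could also alter the counts. These are risks rather than established injuries, but a design in which every fish is repeatedly stained could not reveal them, and blinding would not help.

With a single session per fish, all development before the calcein bath is undisturbed, and one day leaves little time to alter organ number. Six fish per age is modest, but each curve draws on 48 independently housed animals. Using siblings limits genetic variation, and recorded length helps distinguish faster addition from faster growth. The question concerns an average treatment difference, so individual curves are dispensable.

I would book the design with 48 fish per treatment, assigning each an imaging age at random at the outset and staining it only on that occasion.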